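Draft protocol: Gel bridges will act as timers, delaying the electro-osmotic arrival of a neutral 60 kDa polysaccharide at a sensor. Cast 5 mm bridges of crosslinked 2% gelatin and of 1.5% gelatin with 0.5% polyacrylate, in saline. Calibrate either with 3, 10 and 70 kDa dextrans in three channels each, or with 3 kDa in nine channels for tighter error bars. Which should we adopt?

Comments: The second option borrows a large solute's timing from a small one. A mesh can sort molecules by size, differently for each formulation, and replication cannot remove that bias. Here the polysaccharide could arrive late through gelatin and early through the blend, probably because their pores differ.

Take the first option. Despite the low polymer content, going from 3 to 70 kDa can double transit time in gelatin while cutting it by a third with polyacrylate. Laboratories have had mixed results, so establish the trend in your bridges.

1. Run all three sizes in both gels.
2. Measure resistance and calculate E = IR/L.
3. Track fronts for equal times with the field on and off, and calculate μ = (v_on − v_off)/E.
4. Plot mobility against size, allowing either slope, and set each delay from that gel's value near 60 kDa.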